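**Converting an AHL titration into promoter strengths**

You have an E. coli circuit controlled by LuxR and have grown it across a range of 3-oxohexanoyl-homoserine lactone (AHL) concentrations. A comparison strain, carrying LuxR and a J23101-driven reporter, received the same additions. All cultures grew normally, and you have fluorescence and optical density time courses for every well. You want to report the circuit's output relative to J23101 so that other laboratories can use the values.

**Cause of error.** Each fluorescence trace arises from a promoter responding to conditions inside its cell, and that includes the reference trace. LuxR and AHL together can repress J23101 while growth stays normal. Losing a fraction r of the reference signal inflates Relative Promoter Units (RPU) by 1/(1 − r). The error can reach four- to fivefold near 20 μM and is smaller but present from 10 nM to 1 μM, so dividing dose by dose also bends the curve.

**Remedy.** Use a reference that never has both LuxR and AHL.

1. Confirm that the test and reference share a backbone, reporter, ribosome binding site and promoter–reporter junction.
2. Preferably keep the same LuxR cassette in the same position, because its burden can lower expression.
3. Give the reference solvent only. Existing zero-dose wells will serve if they received solvent. If AHL is unavoidable, omit LuxR from the reference and measure the cassette's burden separately.
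4. Subtract backgrounds from fluorescence F and optical density OD. Average S = (dF/dt)/OD over exponential growth.
5. Calculate RPU = S(test at each dose)/S(reference without activated LuxR), keeping one denominator throughout.
6. Report the reference's LuxR and AHL status.

**Confirmation.** Measure J23101 with and without LuxR, each with and without your working dose. In the LuxR strain, calculate r = 1 − S(with AHL)/S(without AHL). Run PlacIQ alongside it. A drop that needs both components and spares PlacIQ indicates specific repression, whereas a drop in both promoters suggests a global effect. Also test J23101, J23102 or J23104 wherever they appear in the circuit, including upstream of luxR.

**Limits.** The evidence is narrow and the mechanism is unknown. Measure the effect in your own cells instead of applying a borrowed correction factor.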